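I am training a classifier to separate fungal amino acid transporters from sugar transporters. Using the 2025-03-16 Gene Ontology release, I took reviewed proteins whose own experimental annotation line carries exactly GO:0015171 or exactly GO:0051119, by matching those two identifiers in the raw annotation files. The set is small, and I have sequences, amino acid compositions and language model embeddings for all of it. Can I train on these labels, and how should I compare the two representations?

Yes, you can train on them as they are.

Gene Ontology classes can acquire false members when you gather proteins from descendant terms, because an is_a link can be wrong even when every annotation is right. Your release, for instance, puts glutamate-gated ion channels below amino acid transporters. However, you matched two exact identifiers in raw annotation files. No label passed through a link between terms, and both terms describe the activities you want, so there is no branch to prune.

Go ahead with the usual workflow.

1. Drop any annotation lines with the NOT qualifier, and reduce the rest to one record per protein. Remove sequence fragments. Set aside proteins with both labels, since your model must choose one.
2. Cluster the sequences by similarity, and count the proteins and clusters in each class. The number of clusters tells you how many folds you can afford.
3. Make stratified folds that keep each cluster together, so that close homologues never sit on both sides of a split. Use five folds if both classes can appear in each, and fewer otherwise.
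4. Fit a simple model, such as regularized logistic regression with class weights, to each representation. Do all scaling and tuning within the training folds, and use identical splits for compositions and embeddings.
5. Calculate balanced accuracy, which is the mean of the two classes' recalls, on each held-out fold. Report the average, the spread and the difference between representations fold by fold.
6. Record the release, the annotation download date and the accepted evidence codes.

With a small set, treat a gap smaller than the variation between folds as unresolved. Also state that exact matching leaves out transporters annotated only to more specific terms, which limits how widely your result applies.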